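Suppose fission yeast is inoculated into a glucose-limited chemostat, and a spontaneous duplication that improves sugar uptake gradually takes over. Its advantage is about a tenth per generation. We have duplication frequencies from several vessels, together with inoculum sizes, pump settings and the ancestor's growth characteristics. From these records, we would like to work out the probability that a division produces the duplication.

Mutations accompany divisions, and divisions depend on nutrient concentration S. Genotype i therefore grows at gᵢ = rᵢS/(S + k), where rᵢ is its maximum and k the half-saturation constant.

Outflow at dilution rate D removes cells, so density obeys dxᵢ/dt = xᵢ(gᵢ − D). Feed at concentration S₀ and consumption at yield Y give dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y.

At steady state the ancestor grows at D, making a generation ln(2)/D. Multiplying by a rare variant's excess growth gives s = ln(2) × (r_variant/r_ancestor − 1).

Selection sets the sweep's steepness, while formation rate mainly shifts its timing. Wright–Fisher omits these vessel dynamics, and its rate absorbs the timing error. Here, expect correct s but a three- to fivefold inflated rate, despite matched effective population size.

Consequently, simulate these equations from inoculation with Poisson divisions, washouts and mutations, including competing beneficial mutants. Train a neural posterior estimator on 10,000–100,000 runs from log-uniform priors, and fit each vessel. The inflation factor is only narrowly tested, so measure yours by fitting Wright–Fisher to runs with known rates.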